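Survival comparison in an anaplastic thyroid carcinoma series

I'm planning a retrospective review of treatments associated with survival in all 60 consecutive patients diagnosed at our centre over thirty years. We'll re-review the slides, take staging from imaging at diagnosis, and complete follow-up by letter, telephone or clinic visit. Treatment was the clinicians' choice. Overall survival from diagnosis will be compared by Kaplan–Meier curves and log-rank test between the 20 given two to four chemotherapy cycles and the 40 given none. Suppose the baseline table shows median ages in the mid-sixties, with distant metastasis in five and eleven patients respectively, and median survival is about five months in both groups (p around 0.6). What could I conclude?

Slide review and complete follow-up secure the diagnoses and death dates, so a misleading result would most likely arise from how patients entered the treatment groups. One possibility is that chemotherapy went preferentially to patients with metastases, concealing a benefit. That would require a substantial imbalance, but the proportions are 5 of 20 (25%) and 11 of 40 (27.5%), with similar ages. This explanation does not hold up, although fitness, surgery, radiotherapy and treatment era could still differ when clinicians choose.

A baseline table also cannot show that patients had to survive long enough to receive two cycles, probably one to two months from diagnosis. With a five-month median, roughly 15 to 25% might die in that interval, and none could enter the chemotherapy group. This favours chemotherapy and could make a true hazard ratio of roughly 1.3 look like 1. It would seriously undermine an apparent benefit, but none is seen here. It could conceal modest harm, so chemotherapy should also be analysed as a time-dependent exposure from the first dose, after confirming that no single-cycle recipients were classed as untreated.

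The larger danger is reading a nonsignificant result as equivalence. Even if nearly everyone has died, groups of 20 and 40 give a 95% interval extending roughly 1.7-fold either side of the hazard ratio. That accommodates both worthwhile benefit and appreciable harm, and exceeds the likely timing bias.

The defensible conclusion is that this series showed no detectable association between two to four chemotherapy cycles and overall survival, with medians of about five months in groups similar in age and metastatic status. It should be reported with the hazard ratio, its confidence interval and the time-dependent analysis. It provides no evidence of benefit, but does not establish that chemotherapy is ineffective or harmless.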